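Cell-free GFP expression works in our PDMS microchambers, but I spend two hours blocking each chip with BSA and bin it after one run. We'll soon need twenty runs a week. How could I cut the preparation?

I'd keep BSA, since it works, and block the whole week's chips in one batch. Carry on using each only once for now, because leftover DNA and GFP can make cleaning more trouble than casting new ones.

1. Cast and bond about 24 devices together, ideally several per slide.
2. Fill them with sterile-filtered BSA at your usual concentration, typically 1%. Degassing the chips for 15 minutes beforehand helps dead-end chambers fill.
3. Store them filled and submerged in a sealed container at 4 °C, so that they can't dry out through the PDMS.
4. On the day, warm a chip to reaction temperature to limit bubbles, then rinse and load as usual.

That should leave about ten minutes of handling per run. Before committing, compare chips stored for one, three and seven days with a freshly blocked one, using a single reaction mix and checking both onset time and final fluorescence.

Include a 15 minute block and an unblocked chip with 1 mg/mL BSA in the reaction. Either may be enough, especially with crude lysate, whose own proteins coat the walls. Purified systems such as PURE tend to be less forgiving.

For reusable chips, try coating with 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) ethanol/chloroform in a fume hood, then dry completely. It can survive several ethanol washes and heat sterilisations, probably because chloroform swells PDMS and anchors the polymer. Applied from ethanol alone, it may barely block. Check expression against BSA, and run a no-template reaction after cleaning to detect carryover.

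If you need chips that store dry, try grafting PEG-silane onto a batch straight after plasma bonding, though that takes more development and its shelf life will need checking.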